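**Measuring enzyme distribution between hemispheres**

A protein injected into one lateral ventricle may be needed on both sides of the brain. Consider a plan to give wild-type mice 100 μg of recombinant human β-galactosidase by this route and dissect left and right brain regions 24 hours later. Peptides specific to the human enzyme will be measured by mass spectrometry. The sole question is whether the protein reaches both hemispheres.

Collect at 24 hours as proposed. In wild-type mice, the enzyme spreads through both hemispheres within a day and is detectable by mass spectrometry.

A longer wait matters when the aim is X-gal staining of hippocampal neurons in singly dosed GLB1 knockouts. To judge from images alone, those cells stain at 48 hours and not at 24. Detecting protein in dissected tissue does not depend on neurons becoming visibly stained.

Keep the one-day schedule, process the two sides separately, and compare each with uninjected brain to determine whether the enzyme arrived.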